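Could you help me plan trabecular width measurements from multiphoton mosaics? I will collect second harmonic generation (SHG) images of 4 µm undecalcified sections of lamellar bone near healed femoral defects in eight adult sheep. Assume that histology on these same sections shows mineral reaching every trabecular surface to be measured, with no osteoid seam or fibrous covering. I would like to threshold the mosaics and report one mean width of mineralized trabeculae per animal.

Thresholding is suitable here. An SHG outline overstates mineralized width when unmineralized collagen coats the bone. In healing sheep lamellar bone, deep osteoid carries the signal something like 8 µm beyond the mineral. Your surfaces are mineralized right to the edge and have no covering, so the collagen outline is also the mineral outline.

1. Calibrate the pixel size with a stage micrometer, and define the sampling region by the same anatomical rule in all eight animals.

2. Choose the optical settings and hold them constant. Excitation at 910 nm with detection at 450–460 nm is one workable combination. Keep the brightest lamellae below saturation.

3. Acquire overlapping tiles, correct uneven illumination and stitch them. Inspect the joins for doubled or broken edges.

4. Subtract the background measured in an empty area. Set a threshold that separates tissue from background, using the same rule for every mosaic. Keep it low enough to retain dim lamellae, since their orientation affects their brightness.

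5. Lay each mask over its original image and confirm that it follows the surfaces. Fill osteocyte lacunae, and exclude folds, tears and trabeculae truncated by the image border. Give this step the most attention, because a false hole can make one wide trabecula measure as two narrow ones.

6. Calculate local thickness, which at each point is the diameter of the largest circle that contains the point and fits within the mask.

7. Average within each animal, and treat the animal as the unit of analysis. Describe the result as a two-dimensional width, since oblique cuts widen trabecular profiles.

Your histology already answers the question that additional mineral imaging would address. Go ahead with the SHG masks and report their widths as those of mineralized trabeculae.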